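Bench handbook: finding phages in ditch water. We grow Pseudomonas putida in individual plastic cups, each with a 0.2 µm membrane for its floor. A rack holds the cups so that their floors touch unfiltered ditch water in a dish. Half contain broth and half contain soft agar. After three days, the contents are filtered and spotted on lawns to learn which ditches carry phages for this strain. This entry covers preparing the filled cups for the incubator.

Most people first try loose caps, to admit air. Loosely covered cups can lose liquid despite touching water, lowering broth titres and leaving agar without recoverable phage.

1. Press adhesive PCR film around every rim, sparing the membrane. Phages enter without evaporative wicking, and even aerobes support enrichment when sealed.
2. Lid the dish and wrap its joint with Parafilm to conserve moisture.
3. Compare starting and final volumes, because shrinkage makes negatives unreliable.
4. Confirm recovery from water spiked with a known phage, since the evidence for sealing is narrow and comes from plates.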